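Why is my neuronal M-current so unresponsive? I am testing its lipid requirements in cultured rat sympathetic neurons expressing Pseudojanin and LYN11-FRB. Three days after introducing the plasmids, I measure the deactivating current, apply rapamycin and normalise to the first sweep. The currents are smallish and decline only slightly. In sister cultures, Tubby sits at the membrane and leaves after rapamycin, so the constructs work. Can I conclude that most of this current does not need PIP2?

You first need to know whether most of it disappeared before you patched. Pseudojanin has activity without rapamycin, and with its anchor it can suppress a very sensitive current almost completely. Normalising sets whatever survives to 100%. Tubby does not exclude this, since it can remain bound when channels have already fallen silent.

Prepare matched neurons with dead Pseudojanin plus anchor. Include marker-only neurons to check that control, and enzyme without anchor to assess the anchor's effect. Patch 10–25 fluorescent neurons per group, keeping those with barely any M-current. Measure two minutes after break-in, without drug, and convert to pA/pF. Then calculate, at each voltage:

Basal inhibition = 1 − (mean active density / mean dead density).

Matching baselines let you interpret your ratios against time-matched dead controls. A lower baseline should be reported, with the rapamycin response attributed only to the remainder. For acute depletion, you could then try a voltage-sensitive phosphatase.

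The evidence is mixed, and others use recruitment successfully on KCNQ channels, so test this explanation in your cultures before adopting it.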